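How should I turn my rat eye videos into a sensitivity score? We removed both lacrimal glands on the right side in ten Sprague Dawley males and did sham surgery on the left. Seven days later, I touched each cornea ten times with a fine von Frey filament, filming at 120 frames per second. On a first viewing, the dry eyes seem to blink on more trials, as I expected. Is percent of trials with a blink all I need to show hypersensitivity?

No. First find out whether those blinks start while the filament is pressing or after it comes off. At about a week, tear-deficient eyes can blink less than sham during the press, then blink so often on withdrawal that their total is higher. Your percentage could point the wrong way.

Here is how to score the footage:

1. Have someone hide the eye labels, then find the frames where the tip touches and leaves the cornea. Use both, because a set time after contact captures different things on short and long holds.
2. Call it a pressure blink if the lids start closing between those frames. Include blinks that flick the filament off.
3. Call it a release blink if a new closure starts right after removal. Try half a second, but that value is untested, so tune it on a few blinded clips until spontaneous blinks seldom fall inside. In future sessions, keep the hold uniform too, perhaps one second.
4. Label each trial pressure only, release only, both or neither.
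5. Add pressure only to both, divide by valid trials and multiply by 100. That is your sensitivity score. Also report the release-only percentage and the sum of the two.

For illustration, ten trials with two pressure only, one both and five release only would give 30% sensitivity but 80% combined. Against a sham eye at 50% on each, those suggest opposite conclusions.

Make sure your shams respond roughly half the time, and count blinks in equally long stretches without stimulation, as dry eyes blink more at rest. A high resting rate or strong capsaicin response will not confirm mechanical hypersensitivity.

If your scores diverge, report reduced pressure responses with increased release blinking, and stain epithelial nerves if you can. The evidence here is slim, and nerve loss is only a correlate. Nobody knows what causes release blinks, so avoid calling them pain or discarding them as artifact.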